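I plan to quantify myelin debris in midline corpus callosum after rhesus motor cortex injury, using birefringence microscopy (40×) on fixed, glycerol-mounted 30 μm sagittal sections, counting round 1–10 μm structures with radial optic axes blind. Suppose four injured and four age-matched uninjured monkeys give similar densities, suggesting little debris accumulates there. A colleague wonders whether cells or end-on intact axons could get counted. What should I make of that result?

Myelin is birefringent because its lipids are aligned, with the optic axis pointing radially out through the sheath. An axon lying in the section plane therefore appears as two parallel lines, while one seen end-on appears as a ring with a radial optic axis. A vesicle of myelin debris gives that same ring. Cell bodies are only weakly birefringent by comparison and should contribute little.

At the midline, callosal fibers run from left to right, so a sagittal section cuts nearly all of them end-on. Many are around a micrometer across and the larger ones reach several micrometers, which puts a great many healthy axons inside your counting criteria. They would probably far outnumber the debris in both groups. A degenerating axon might even be counted once as debris where it would previously have been counted as an intact ring. Blinding cannot help, because the criteria themselves admit the wrong objects.

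Your colleague is right about the axons, and similar densities would not show that little debris accumulates. You would mostly be measuring the density of larger normal axons, with any injury effect buried in the variation among four animals per group.

Cut coronal sections instead, so that midline fibers lie in plane and round debris stands out against them. If only sagittal sections remain, focus stacks may help separate closed vesicles from tubes that continue through the section, ideally checked with a stain for degraded myelin.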